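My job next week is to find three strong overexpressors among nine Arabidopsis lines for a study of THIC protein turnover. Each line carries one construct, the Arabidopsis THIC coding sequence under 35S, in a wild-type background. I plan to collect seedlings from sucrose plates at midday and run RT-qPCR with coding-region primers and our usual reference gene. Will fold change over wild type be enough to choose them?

I would distrust a normal-looking total if these plants also carried a THI1 transgene. With the pair, both totals can stay flat while free thiamin climbs over tenfold, quite likely through a compensating dip in native expression.

Mine carry THIC alone, and in single-gene lines the total generally shows overexpression. They will gain little vitamin, but I am selecting for expression. I will normalise to the reference gene, calculate 2^(−ΔΔCt) against wild type, and take the three lines with the highest reproducible values.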